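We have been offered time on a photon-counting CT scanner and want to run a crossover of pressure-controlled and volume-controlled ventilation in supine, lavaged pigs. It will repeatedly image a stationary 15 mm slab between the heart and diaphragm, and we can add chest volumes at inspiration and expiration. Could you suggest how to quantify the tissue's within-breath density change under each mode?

Expect the slab to understate the fall, whatever the detector. Inspiration draws in tissue from nearer the hilum, which in pigs is denser by around 3 HU/mm.

For each mode, split the dynamic slab into three slices, exclude large vessels and bronchi, and regress inspiratory density on cranial position for g. Register the volumes for caudal displacement d. Subtract g × d from the observed inspiration-minus-expiration change.

Experience elsewhere varies and this adjustment is unvalidated, so confirm your slope's sign and compare tracked tissue with a fixed plane in the volumes.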